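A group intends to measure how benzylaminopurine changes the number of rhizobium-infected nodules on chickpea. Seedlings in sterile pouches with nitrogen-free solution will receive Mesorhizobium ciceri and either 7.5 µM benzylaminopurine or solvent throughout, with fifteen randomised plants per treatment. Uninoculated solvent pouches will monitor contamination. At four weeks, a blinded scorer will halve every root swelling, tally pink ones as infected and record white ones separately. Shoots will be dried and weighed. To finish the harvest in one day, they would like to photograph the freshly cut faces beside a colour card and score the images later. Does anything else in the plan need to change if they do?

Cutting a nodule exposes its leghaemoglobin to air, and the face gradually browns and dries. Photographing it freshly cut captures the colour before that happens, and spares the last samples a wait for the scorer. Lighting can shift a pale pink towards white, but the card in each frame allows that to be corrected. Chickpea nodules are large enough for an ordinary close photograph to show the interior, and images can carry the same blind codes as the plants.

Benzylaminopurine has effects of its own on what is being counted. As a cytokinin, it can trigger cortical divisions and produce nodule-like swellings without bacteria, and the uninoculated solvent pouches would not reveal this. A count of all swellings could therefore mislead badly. Would a count of pink ones be safe? Only if a swelling made by the hormone alone stays pale inside for the whole four weeks. One would expect little leghaemoglobin without bacteria, but a scorer sees colour without identifying the pigment, and no part of this design checks colour against infection.

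That is a doubt which only looking at such swellings can resolve. As a matter of observation, chickpea pseudonodules induced by benzylaminopurine can develop pink centres as they mature, with no rhizobia inside. The evidence is limited and the cause of the colour is unknown, but if it happens here it will inflate the treated count alone.

Photography is fine as a record, but the scoring rule needs to change. Drop the cut halves into fixative, one tube per plant, which keeps the harvest to a day. Later, section and stain them regardless of colour, counting as infected only those with bacteria-filled central cells. Add a few uninoculated pouches with 7.5 µM benzylaminopurine as the negative reference, since halving their swellings will also reveal whether this cultivar makes pink ones without rhizobia.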